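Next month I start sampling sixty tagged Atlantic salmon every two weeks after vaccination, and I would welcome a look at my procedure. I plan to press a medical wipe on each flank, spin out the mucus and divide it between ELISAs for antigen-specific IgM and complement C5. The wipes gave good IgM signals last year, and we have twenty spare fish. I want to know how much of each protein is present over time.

A quick run could report scarce or absent C5 when the protein had simply stayed in the wipe. Good IgM signals cannot reassure you, because losses differ between proteins. Wipes tend to release salmon IgM while holding back C5, gauze behaves the other way round, and cotton depletes both. Using wipes every time would just repeat the loss.

Provisionally plan on wipes for IgM and gauze for C5. Brands may differ, and gauze is little tested on live fish, so check yours first.

Scrape your spare salmon and put 300 µL of each sample into three 0.45 µm spin filters: one with wipe, one with a comparable amount of gauze, and one empty. Centrifuge for ten minutes at 13,000 × g and 4°C. Measure both proteins against dilution curves, with each fish's aliquots sharing a plate. Divide each material's concentration by the empty-filter value and multiply by 100. Pick whichever stays high across weak and strong samples for each protein.

Once yield and skin condition look acceptable, sample fixed, separate sites and never combine the filtrates.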